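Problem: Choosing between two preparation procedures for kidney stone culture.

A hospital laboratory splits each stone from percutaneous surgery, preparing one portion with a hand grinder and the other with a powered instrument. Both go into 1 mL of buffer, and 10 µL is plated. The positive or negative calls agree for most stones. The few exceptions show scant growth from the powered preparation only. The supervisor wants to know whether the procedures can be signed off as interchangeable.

Approving them on overall agreement would conceal that the misses all run one way. Sterile and heavily colonized stones usually agree under any preparation. The informative stones are those near 100 colony-forming units per mL, or one colony per plate, where organisms left in coarse fragments can mean a negative report.

Action: Count b, the stones positive only by machine, and c, those positive only by hand. The gain among n stones is (b − c)/n. Use the exact McNemar test. With c at zero, the two-sided P is 2 × 0.5^b, so six disagreements reach significance. Fewer do not establish equivalence.

Confirm that portions were randomized and matched for mass, since a heavier piece could explain extra growth. Compare the additional isolates with processing blanks and patients' urine cultures.

For routine work, prefer one bead-beating cycle of 15 seconds at about 8,000 rpm, using metal beads in a reinforced tube. It appears to free more organisms than it kills. The advantage is provisional, thorough grinding might reduce it, and whether the added detections predict postoperative infection is unknown.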